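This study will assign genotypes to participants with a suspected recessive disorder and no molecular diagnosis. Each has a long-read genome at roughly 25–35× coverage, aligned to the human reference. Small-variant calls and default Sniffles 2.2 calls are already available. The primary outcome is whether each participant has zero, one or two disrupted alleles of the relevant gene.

Participants with a single pathogenic call will initially be classed as undetermined. The caller's coverage filter for events over 50 kb can reject a true deletion while a smaller one on the opposite allele is reported correctly.

Regardless of calls, we will plot depth across each gene with several megabases of flank, using bins wide enough that normal regions are clearly distinguishable from a 50% shift. Ratios to the diploid baseline near 0.5, 1.5 and 2 will indicate one, three and four copies.

Calling will be repeated with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, and additions will be verified against depth and junction reads. Because error rates for these settings are unknown, we will also run known positives. Large gains will be assessed from depth, since they can stay uncalled after tuning or realignment. Gain calls will count only where their ends match the depth changes.

Compound heterozygosity will require phasing by reads or optical mapping. Carrier status will require normal dosage at all remaining exons and no credible second variant from relaxed or small-variant calling.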